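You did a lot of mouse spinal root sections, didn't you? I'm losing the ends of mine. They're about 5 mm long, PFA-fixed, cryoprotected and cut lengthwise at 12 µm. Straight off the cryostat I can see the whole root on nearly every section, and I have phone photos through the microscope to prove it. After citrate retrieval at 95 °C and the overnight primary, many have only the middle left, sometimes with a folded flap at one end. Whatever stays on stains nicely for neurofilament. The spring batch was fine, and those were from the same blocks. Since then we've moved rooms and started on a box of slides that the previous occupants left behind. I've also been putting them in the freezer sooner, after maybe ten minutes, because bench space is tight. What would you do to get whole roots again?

I haven't cut any myself, but your photos and those flaps point to sections lifting during staining. I'd suspect the inherited slides first, since they may be uncoated or have lost their charge, with the short drying time adding to it.

Use a fresh box of positively charged slides, such as Superfrost Plus. Dry the sections for an hour at room temperature before freezing, in a slide rack on a shelf if the bench is full. When you take them out, let the box warm up closed, then dry them for 30 minutes at 37 °C. Keep the citrate below boiling, let the slides cool in it for 20 to 30 minutes, and wash gently.

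To find the culprit in one run, compare old and new slides with ten minutes and an hour of drying, checking them after retrieval and again after the primary. Include a slide without retrieval, because many neurofilament antibodies work well without it.

For sections already cut, try baking for 30 minutes at 60 °C, then postfixing in 4% PFA for 10 minutes and rinsing before retrieval. Test one slide first. If the ends still lift, try retrieval at 80 °C for 30 minutes, or cut new sections onto Superfrost Plus Gold slides.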